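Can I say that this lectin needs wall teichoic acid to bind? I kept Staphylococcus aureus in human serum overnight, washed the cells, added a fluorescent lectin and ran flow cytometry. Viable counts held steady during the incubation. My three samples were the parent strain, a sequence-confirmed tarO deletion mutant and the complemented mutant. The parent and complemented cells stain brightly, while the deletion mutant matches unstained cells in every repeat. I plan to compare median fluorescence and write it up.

Yes, that comparison supports your conclusion.

Overnight serum experiments do need extra care when a drug is supposed to stop wall teichoic acid from accumulating. The cells are not dividing, so growth inhibition cannot show that the drug works, and an export inhibitor such as targocil can leave the polymer elevated far above its broth inhibitory concentration. In that situation you would compare inhibitors of different steps and quantify the polymer before trusting the phenotype.

You removed the gene for the first enzyme of the pathway. Your mutant entered the serum without wall teichoic acid and cannot make it there, so nothing depends on a compound remaining effective. Complementation ties the loss of staining to that deletion.

Gate on single cells, subtract each strain's unstained background and compare the medians across independent cultures. Report that binding after serum incubation depends on wall teichoic acid. Keep the claim to the presence of the polymer, since a deletion does not test whether the extra amount made in serum matters.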